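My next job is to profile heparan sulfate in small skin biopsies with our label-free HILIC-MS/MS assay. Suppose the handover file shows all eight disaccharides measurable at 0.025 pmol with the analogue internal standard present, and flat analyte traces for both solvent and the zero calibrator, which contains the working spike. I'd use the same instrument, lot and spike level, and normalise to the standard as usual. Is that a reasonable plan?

I would worry if the spike put signal into an analyte channel. That is the likely, though unproven, reason ΔUA,2S-GlcNAc,6S can become unmeasurable before the trisulfated species in these assays. But the zero calibrator is already the standard on its own, and it is as empty as the solvent. The spiked low mixture is measurable in every channel too. I therefore have no background to correct and no reason to reduce the spike. I'll retain the routine blanks, recheck when the lot changes, and run the biopsies with ordinary normalisation.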